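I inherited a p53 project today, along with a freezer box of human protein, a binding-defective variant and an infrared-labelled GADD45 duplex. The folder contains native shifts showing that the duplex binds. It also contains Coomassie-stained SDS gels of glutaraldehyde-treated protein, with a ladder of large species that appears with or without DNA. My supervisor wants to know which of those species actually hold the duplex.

The stained ladder cannot tell me, since it forms without DNA. My instinct is that SDS would strip off the probe anyway, given how poorly glutaraldehyde reacts with duplexes. But that instinct underestimates retention. Lightly fixed p53 carries a short duplex through a cold SDS gel, so what the folder lacks is a dye scan of that ladder.

I will repeat the binding, fix for 20 minutes with fresh 0.025% glutaraldehyde, and load without boiling. After running a 4–12% gel in the cold room, I will take it to the infrared scanner first and stain it afterwards. On the overlay, position gives me each rung's size, and fluorescence tells me whether it holds DNA. The tetramer should sit around 260 kDa, with its multiples above.

The defective variant should give rungs without dye, and protein alone will reveal background fluorescence. I also need a differently labelled nonspecific competitor, because a glowing single tetramer does not prove sequence recognition. I will describe the DNA as co-migrating, since it is unknown whether it is bonded or trapped.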